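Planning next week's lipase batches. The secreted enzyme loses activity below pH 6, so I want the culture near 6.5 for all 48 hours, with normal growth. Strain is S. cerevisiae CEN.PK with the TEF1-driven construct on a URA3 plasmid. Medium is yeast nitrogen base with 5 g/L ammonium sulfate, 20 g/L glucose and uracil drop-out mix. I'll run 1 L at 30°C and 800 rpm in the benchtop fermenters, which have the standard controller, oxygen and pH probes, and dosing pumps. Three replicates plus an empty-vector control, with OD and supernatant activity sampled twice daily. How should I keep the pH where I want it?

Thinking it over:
The first question is which way the pH will move. Yeast growing on ammonium releases roughly one proton per nitrogen assimilated, and fermentation adds some acetate. Yeast nitrogen base has only about 7 mM phosphate, so it will acidify quickly. I could buffer it, but with probes and pumps available, titration will hold 6.5 more tightly. Later, acetate consumption may push the pH up a little, which is the harmless direction as far as my stated activity limit goes.

Could 6.5 spoil the medium? Calcium and iron phosphates become less soluble there, but at these concentrations I'd expect faint haze at worst, particularly if I adjust after sterilization. That is too little to distort OD or justify a new recipe. Nor should selection suffer, since it depends on the absence of uracil.

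Then there is what the base leaves behind. A few grams of biomass per litre, plus organic acids and the bicarbonate retained at 6.5, could plausibly take 50 to 100 mmol. With the usual bottle of NaOH, all of that becomes sodium in the broth. Many yeasts would shrug it off, but CEN.PK carries a single, weakly expressed ENA6 gene where other strains have a tandem array of sodium pumps, and it is unusually sodium sensitive. The pH makes this worse, because the alternative exporter, Nha1, runs on the inward proton gradient, which has largely gone at 6.5. Slower growth is a real risk, and my empty-vector control would suffer equally, so I might never recognize the cause. Potassium is much better tolerated at these levels and costs me no extra work.

I'll use automatic control at 6.5 with 2 M KOH and a deadband of about 0.1, bringing the medium to setpoint with the same KOH before inoculating all four vessels. I can't say exactly how much sodium would have cost me, but I'm confident this will keep the lipase above pH 6, and fairly confident growth will be close to normal.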